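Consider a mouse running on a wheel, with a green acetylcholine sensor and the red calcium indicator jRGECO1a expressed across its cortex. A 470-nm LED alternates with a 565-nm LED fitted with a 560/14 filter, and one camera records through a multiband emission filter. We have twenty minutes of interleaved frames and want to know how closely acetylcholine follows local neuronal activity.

Add a 450-nm longpass filter to the 565-nm excitation path before interpreting either channel. The reason follows from how frames form.

The camera accepts both colors, so each frame sums everything its LED excites. Let G and K be the green and red indicators' intensities under their intended illumination. After background subtraction:

F470 = G + C × K

F565 = K + V

C describes direct blue excitation of the red indicator. V is green fluorescence during red frames, which indicator spectra suggest is negligible. However, phosphor-converted 565-nm LEDs also emit near 425 nm, where a narrow bandpass may no longer block.

Ordinary subtraction therefore gives:

F470 − C × F565 = G − C × V

Meanwhile, red ΔF/F becomes (ΔK + ΔV)/(K₀ + V₀). The baseline V₀ dilutes calcium responses, while ΔV adds sensor and hemodynamic fluctuations that can inflate zero-lag correlation. Because sensors respond differently under violet light, V need not be proportional to G.

The longpass makes V negligible, so F565 ≈ K and the subtraction recovers G, ignoring hemoglobin absorption. V's typical size is not established, so image a green-only specimen with and without the longpass. If its 565-nm frames dim beyond ordinary transmission loss, repeat the recording.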